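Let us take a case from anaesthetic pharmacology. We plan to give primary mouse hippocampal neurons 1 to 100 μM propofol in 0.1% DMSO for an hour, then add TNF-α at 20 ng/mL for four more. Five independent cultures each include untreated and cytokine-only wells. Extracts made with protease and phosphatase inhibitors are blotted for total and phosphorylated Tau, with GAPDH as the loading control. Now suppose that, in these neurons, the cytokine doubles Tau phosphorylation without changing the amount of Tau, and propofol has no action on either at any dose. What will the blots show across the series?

The expected pattern follows from the two stated effects. TNF-α doubles the phosphorylated signal while leaving the amount of Tau unchanged, and propofol alters neither. Any departure would therefore have to come from something else in the wells or from the measurement.

The solvent is the obvious candidate, since the propofol wells contain DMSO and the untreated and cytokine-only wells may not. DMSO can alter Tau phosphorylation and harm neurons, but those effects generally require concentrations nearer a percent or above. To mislead here, 0.1% would have to shift phosphorylation by an appreciable fraction of a twofold response within five hours, which is unlikely at this routinely tolerated exposure. Because the DMSO concentration is constant across the series, any small effect would also appear as a uniform offset from the cytokine-only lane and could not create a propofol dose response. Matching the solvent in the reference wells is sensible, but it does not change the prediction.

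Cell loss is another possibility, since it could change the Tau recovered relative to GAPDH. Four hours of TNF-α at this dose is unlikely to kill many neurons, however, and the amount of Tau is stipulated to stay constant. Expressing phosphorylated Tau relative to total Tau would also largely cancel modest differences in recovery.

The blots should therefore show phosphorylated Tau at about twice the untreated level in the cytokine-only lane and at that same raised level in every propofol plus cytokine lane, from 1 to 100 μM. Total Tau and GAPDH should be even throughout, although Tau may migrate slightly more slowly when more heavily phosphorylated. With the untreated ratio of phosphorylated to total Tau set to 1, all cytokine-treated conditions should lie near 2, with no trend across propofol doses.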